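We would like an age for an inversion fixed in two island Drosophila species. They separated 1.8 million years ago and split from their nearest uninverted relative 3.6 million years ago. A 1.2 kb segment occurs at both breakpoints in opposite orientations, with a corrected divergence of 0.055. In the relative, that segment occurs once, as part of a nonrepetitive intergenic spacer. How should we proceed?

Most people would start by dividing the divergence by twice the neutral rate, and here that is appropriate. It misleads when an inversion separates genes that were already duplicated in tandem, because their differences began accumulating earlier. Two complete genes at the ends would raise that concern, even with a single-copy outgroup. Your repeat is an arbitrary piece of unique spacer, just what repair of staggered breaks copies while creating an inversion.

Use the aligned noncoding sites and the Drosophila rate of about 0.011 substitutions per site per million years. Then T = K/(2r) = 0.055/0.022 = 2.5 million years. Obtain a confidence interval for K and divide its limits by 0.022 as well, noting that the rate is itself approximate.

The species history places the inversion between 1.8 and 3.6 million years ago, after the split from the uninverted relative and before the carriers separated. Your estimate falls within that window. Report an inversion age of about 2.5 million years, and show the breakpoint alignment as support.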